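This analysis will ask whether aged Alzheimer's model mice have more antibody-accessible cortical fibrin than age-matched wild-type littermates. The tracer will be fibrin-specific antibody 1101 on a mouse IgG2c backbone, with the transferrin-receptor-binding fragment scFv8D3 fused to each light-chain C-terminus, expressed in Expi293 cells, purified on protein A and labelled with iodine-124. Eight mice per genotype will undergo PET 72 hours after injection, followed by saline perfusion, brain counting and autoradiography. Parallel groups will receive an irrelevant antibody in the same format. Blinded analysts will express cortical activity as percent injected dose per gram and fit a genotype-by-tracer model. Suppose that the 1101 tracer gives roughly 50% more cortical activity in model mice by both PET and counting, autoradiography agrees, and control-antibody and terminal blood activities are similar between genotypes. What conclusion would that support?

The comparison depends on whether anything besides fibrin could raise 1101 retention in model mice while leaving the control antibody unchanged. Differences in barrier leakage, transferrin receptor transport, Fc receptor binding or iodine loss should affect both antibodies, since they share a format and label. Any of these large enough to produce a 50% excess should therefore show in the control groups. Similar terminal blood activities also argue against greater exposure, while agreement after perfusion makes cortical blood volume an unlikely explanation.

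One thing the control cannot cancel is a change in 1101's own binding caused by the fusion. However, the light-chain C-terminus lies at the opposite end of the Fab from the antigen-binding site, so a large effect is unlikely. The same preparation also enters both genotypes, and weaker affinity would tend to shrink a true difference instead of creating one. To mislead, the fusion would have to confer substantial fibrinogen binding, for which there is no obvious mechanism. Even then, circulating fibrinogen would mainly hold tracer in blood, and perfusion would remove that contribution. A fibrin-versus-fibrinogen binding assay is sensible characterisation, but the result gives no reason to suspect failure.

What does not cancel in the ratio is the nonspecific background present in both genotypes. Retention also depends on delivery and washout, so the percentage increase in activity need not equal the percentage increase in fibrin. This limits the numerical interpretation without changing its direction.

Provided the genotype-by-tracer interaction bears out the pattern, the results support the conclusion that aged model mice have more antibody-accessible cortical fibrin than their wild-type littermates. The effect should be reported as roughly 50% greater tracer retention at 72 hours, encompassing accessible deposits in both vessels and parenchyma.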